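What happens when the surroundings shine in the same color as the target? Crosslinking in gels of silk and tissue matrix is followed by rising fluorescence. The matrix has its own glow, which dips when the reagents are added, possibly through oxidation, so crosslinking reads low. A detector reports the sum of everything in its band, whatever the source.

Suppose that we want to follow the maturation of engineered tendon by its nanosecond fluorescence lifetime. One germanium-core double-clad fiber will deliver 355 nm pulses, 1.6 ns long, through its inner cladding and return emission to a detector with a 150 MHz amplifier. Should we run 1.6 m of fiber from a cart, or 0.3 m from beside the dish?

Here too, something besides the specimen is illuminated, and any light it adds will be assigned to the specimen. The fiber corresponds to the matrix, and the tendon to the crosslinks. Counting fiber fluorescence shortens the apparent lifetime, so mere brightening of the tendon could resemble a lifetime change.

The gel's two sources share a well, but these lie apart. Such a fiber emits mainly from its launch end, in an early burst, and tissue light lags by one round trip, Δt = 2nL/c, or about 10 ns per meter.

At 0.3 m, the lag is 3 ns and the pulses overlap. At 1.6 m, it is 16 ns. Choose the longer fiber, open a gate in the valley before the tendon pulse, and confirm that saline is flat within it. Calculate the lifetime from that pulse alone.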